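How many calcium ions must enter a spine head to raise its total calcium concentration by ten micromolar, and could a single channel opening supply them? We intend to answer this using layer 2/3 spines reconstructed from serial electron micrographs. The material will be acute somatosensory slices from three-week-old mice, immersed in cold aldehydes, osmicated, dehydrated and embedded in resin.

The volumes will come from chemically fixed, dehydrated heads, which in such slices are about a fifth narrower than high-pressure frozen ones.

The required ion count is N = ΔC × V × Avogadro's number, so it inherits any change in volume V. If every head dimension scales by s, volume scales by s³. Taking s = 1.22 gives roughly 1.81, meaning that raw geometry may demand little more than half as many ions. Compare the channel's delivery with both N and 1.81N. Leave postsynaptic densities alone, as their lengths do not detectably differ.

Is scaling sure to give the right count? No. It approximates frozen tissue, but whether fixed heads shrink or frozen heads are swollen is unsettled, and cubing magnifies any error in s. Results also vary among laboratories.

If both counts give the same verdict, report the raw one. Otherwise, fix and freeze paired samples from several mice. Given a consistent shift, fit the multiplier k that matches fixed head areas to frozen ones, and report both N and N × (√k)³.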